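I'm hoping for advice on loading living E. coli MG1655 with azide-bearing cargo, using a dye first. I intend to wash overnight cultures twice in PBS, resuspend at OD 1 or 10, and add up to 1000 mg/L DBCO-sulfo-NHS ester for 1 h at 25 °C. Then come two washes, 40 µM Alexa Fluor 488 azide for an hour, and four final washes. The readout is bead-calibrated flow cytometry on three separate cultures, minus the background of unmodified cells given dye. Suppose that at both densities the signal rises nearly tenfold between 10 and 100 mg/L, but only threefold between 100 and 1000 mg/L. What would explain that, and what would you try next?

The cytometer reports fluorescence retained per cell. Without DBCO attachment, the signal should stay near the dye-only background, so a strong dose response supports labelling. The top dose is about 2 mM ester, and a finite pool of accessible amines that is half filled at roughly 200 to 300 mg/L would give about an eightfold rise followed by a threefold rise, close to the pattern described.

Could a reagent be running out instead? At roughly a billion cells per millilitre per OD unit, 40 µM dye supplies about twenty million molecules per cell at OD 1 and two million at OD 10. Depletion would therefore bend the denser curve much earlier, which is not seen. Ester hydrolysis removes about the same fraction at each dose, so it would not produce the bend either.

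Crowded fluorophores could also hide signal by quenching. This would need to remove about two thirds of the emission to explain the whole shortfall. Alexa Fluor 488 resists quenching fairly well, and such a loss would require spacings of a few nanometres or less, meaning around a million dyes per cell unless strongly clustered. The bead calibration gives a rough check, and also shows whether the detector remains in range.

Finally, heavily treated cells might become leaky and retain dye internally, which unmodified controls would miss. That would tend to steepen the curve or create a separate bright population, so it explains smooth flattening poorly.

The likeliest explanation is that accessible surface amines are approaching saturation, so more ester will bring diminishing returns. The next step is to try 100, 300 and 1000 mg/L at OD 10, with colony counts and a membrane-integrity stain, and take the lowest dose giving adequate loading into trials with the real cargo. Diluting the dye tenfold with a similar nonfluorescent azide would check quenching, since the bend should persist if sites are limiting.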